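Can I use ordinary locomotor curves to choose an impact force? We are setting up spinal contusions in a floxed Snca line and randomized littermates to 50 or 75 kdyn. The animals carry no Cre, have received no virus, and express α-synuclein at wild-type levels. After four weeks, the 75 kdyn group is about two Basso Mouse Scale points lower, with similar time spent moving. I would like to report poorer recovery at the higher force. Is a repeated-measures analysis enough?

Yes, that analysis and that reading are appropriate.

Extra testing is needed when the groups differ in dopamine signalling before they are injured, particularly when one is a constitutive Snca knockout. Such mice can walk normally at baseline and then lag after contusion despite better axon sparing. Scoring before and 15 minutes after a D1/D5 agonist helps show whether their surviving circuits are short of drive.

Your mice have never been exposed to Cre and make normal amounts of the protein. Nothing has been deleted, and the groups differ only in the force you assigned, so an agonist session is unnecessary.

Average the left and right scores for each mouse at each visit. Fit force, day and their interaction, with a random effect for mouse, and include sex if you used both. Show individual trajectories and give the four-week difference with a confidence interval. Check the impactor traces against your preset exclusion rules, as you normally would, and use histology for any statement about how much tissue was lost. Similar movement time is unsurprising, since mice can get around using their forelimbs.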